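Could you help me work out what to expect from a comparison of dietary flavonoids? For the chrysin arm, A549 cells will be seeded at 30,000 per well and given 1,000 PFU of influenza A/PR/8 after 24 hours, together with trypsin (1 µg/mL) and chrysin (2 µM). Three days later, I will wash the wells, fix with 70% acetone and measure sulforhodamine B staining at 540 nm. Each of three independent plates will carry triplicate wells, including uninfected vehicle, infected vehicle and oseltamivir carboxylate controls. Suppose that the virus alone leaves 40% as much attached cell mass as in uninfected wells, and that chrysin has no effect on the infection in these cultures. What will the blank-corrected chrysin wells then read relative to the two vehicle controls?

Let's start with what the stain needs from the cells. Sulforhodamine B assays were developed on adherent tumour lines, and the influenza version is usually run on MDCK cells. It relies on healthy cells staying attached through washing, virus-killed cells coming off, and bound dye tracking the protein left behind. A549 is an adherent tumour line well suited to the stain, but we should check the other conditions.

A549 cells generally tolerate trypsin less well than MDCK cells and support less vigorous influenza growth. Could we lose the monolayer to trypsin, or see too little viral damage? Either would have to be severe enough to close the gap between our controls. We are given that infection leaves 40% of the uninfected mass, so that gap exists. With trypsin and vehicle matched across wells, any modest background detachment is already included in the comparison.

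Next we ask whether chrysin itself removes cell mass, since the stain cannot tell us why protein is missing. Chrysin can slow growth and kill A549 cells, but that generally takes tens of micromolar, roughly ten times our dose or more. Low-serum infection medium could raise the free concentration, yet substantial loss at 2 µM remains unlikely. Even a 10% loss would only move us from 40% to 36%, whereas falling to 20% would require halving the remaining mass. Uninfected wells containing chrysin would confirm this cheaply. Its colour will not contribute, because it absorbs mainly in the ultraviolet and we wash before reading at 540 nm.

So we expect the blank-corrected chrysin wells to read about the same as the infected vehicle wells and about 40% of the uninfected vehicle wells. If the uninfected control reads 1.0, both infected groups should read near 0.4, which is approximately 0% protection. Oseltamivir carboxylate, at an effective concentration, should raise the reading toward the uninfected value.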